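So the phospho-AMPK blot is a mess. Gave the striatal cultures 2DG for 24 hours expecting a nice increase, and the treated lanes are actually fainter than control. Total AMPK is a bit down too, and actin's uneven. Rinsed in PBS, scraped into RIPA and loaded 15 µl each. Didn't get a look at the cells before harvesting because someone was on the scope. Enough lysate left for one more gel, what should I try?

Measure the protein before using that last gel. With total AMPK down and actin uneven, you probably loaded less from the treated wells, perhaps because cells died and rinsed away.

1. Run a BCA assay on a few microlitres. Much lower yield from treated wells suggests cell loss.

2. Load equal protein, ideally 10 to 20 µg, matching your weakest sample. Take a total protein stain after transfer and use that instead of actin.

3. Block in 5% BSA in TBST and probe phospho-Thr172 overnight at 4°C, typically at 1:1000. Then strip and probe total AMPK, or use two-colour detection, and compare the ratios. Cut off the top of the membrane for phospho-ACC Ser79 (about 280 kDa), often a clearer readout.

If your RIPA lacked phosphatase inhibitors, or treated yields are tiny, I'd repeat the experiment instead, since reloading won't fix either.

A ratio that stays low could be real, as activation may have passed by 24 hours. Next time, harvest at 15 minutes, 1, 4 and 24 hours, with 1 µM oligomycin for 15 minutes as a positive control, and check the cells first. Rinse for only seconds in ice-cold PBS and lyse immediately with phosphatase inhibitors or hot SDS buffer, because slow harvesting activates AMPK in controls and can hide your increase.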